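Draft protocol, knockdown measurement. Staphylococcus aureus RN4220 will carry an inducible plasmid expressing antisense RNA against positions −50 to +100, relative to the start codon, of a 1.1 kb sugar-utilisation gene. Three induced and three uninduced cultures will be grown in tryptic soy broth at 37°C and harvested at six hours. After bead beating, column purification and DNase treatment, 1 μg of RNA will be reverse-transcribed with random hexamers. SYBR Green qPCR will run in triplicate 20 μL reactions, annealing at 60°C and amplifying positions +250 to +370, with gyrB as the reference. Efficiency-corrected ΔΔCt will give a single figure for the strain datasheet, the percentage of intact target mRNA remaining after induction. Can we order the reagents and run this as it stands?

Random hexamers will copy the antisense RNA as well as the target, but the amplicon lies outside the antisense region, so that cDNA should not be counted. Glucose in tryptic soy broth can repress sugar-utilisation genes, and gyrB expression varies with growth phase. However, glucose is likely to be largely spent by six hours, and both groups share the medium and harvest time, so neither point calls for a redesign.

The harder question is whether the amplicon represents intact mRNA. A short internal amplicon stands in for a whole transcript when the first cut is followed by rapid destruction of the remainder, as in ordinary turnover. Here the antisense covers the ribosome binding site and early coding sequence, creating a duplex that RNase III can cut. The amplicon begins 150 nucleotides beyond that duplex, and random priming will copy a severed downstream fragment as readily as a complete message.

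S. aureus does have RNase J, which can degrade such fragments from the 5′ end, and loss of ribosome protection may hasten their removal. The fragment could therefore be short-lived, but nothing in the protocol establishes this, and laboratories' results differ on whether downstream RNA persists. If it persists, the assay would overstate the intact mRNA remaining, and neither tight replicates nor efficiency correction would reveal the error. That matters when the sole output is a figure labelled as intact transcript.

Moving the primers to flank the duplex would exclude molecules cut there, but requires enough transcribed leader upstream of −50, which may not exist. A forward primer inside the duplex would miss cuts upstream of it. Separating the RNA by size avoids both difficulties.

The protocol should therefore not be ordered as it stands. It clearly cannot distinguish intact from cleaved RNA, although the size of any bias is unknown. Keep the cultures, and obtain the datasheet percentage from a northern blot with a strand-specific probe against +250 to +370, quantifying only the full-length band, normalised for loading.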